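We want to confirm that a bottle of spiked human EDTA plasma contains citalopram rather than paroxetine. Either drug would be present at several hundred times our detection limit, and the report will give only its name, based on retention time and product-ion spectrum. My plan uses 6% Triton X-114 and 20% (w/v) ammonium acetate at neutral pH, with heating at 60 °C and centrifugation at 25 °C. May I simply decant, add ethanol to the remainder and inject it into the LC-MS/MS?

You may. The usual concern with this mixture is that 20–30% ammonium acetate can put the surfactant-rich phase between two watery layers. Decanting takes away only the top one, so the retained material has a larger volume and a lower drug concentration than the extract itself. That matters when someone needs a phase volume, an enrichment factor or a measurement close to the detection limit. For such work, 10% salt gives a simple two-layer separation, and where more salt is required, removing the bottom layer by microsyringe is the first option to explore.

Your report, however, contains only a name, and the drug will be hundreds of times above the detection limit. Even a severalfold dilution would leave ample signal for matching the retention time and fragments against standards. Neither match requires you to know the extract's volume.

Run a plasma blank and standards of both drugs, as you would for any identification. Pour off the upper liquid while keeping the viscous phase in the tube, add the ethanol and inject as planned.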